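When two routes deliver one outcome, losing either can seem harmless.

In mammalian cells, proteins normally get sorted before leaving the Golgi, the cell's dispatch compartment. Disable a sorting factor and fluorescent cargo may depart almost on schedule, through tubules that depend on microtubules. Disrupting those as well exposes the defect.

In fly memory neurons, days of expressing the sodium channel NaChBac nearly abolish spiking, yet calcium signals in axons can look normal. Slow voltage changes, helped by local compensation, probably admit the calcium instead. Neither readout reveals how its signal arose.

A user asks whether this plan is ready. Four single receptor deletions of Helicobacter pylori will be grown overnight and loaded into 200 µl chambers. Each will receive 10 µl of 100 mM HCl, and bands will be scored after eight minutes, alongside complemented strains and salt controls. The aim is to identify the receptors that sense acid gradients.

We advise revising it. A band, like cargo departure or calcium entry, is an outcome with several possible sources. A remaining receptor could act as the tubules do, making a real sensor look dispensable.

This assay adds an opposite error that those examples cannot predict. A bandless mutant may flee gradients perfectly well, probably because the bolus tests behaviour in wholly acidified broth. Your controls cannot separate gradient from background pH.

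Book the microinjector, and deliver 25–100 mM HCl at about 0.4 picolitres per minute into 270 µl, leaving bulk pH unchanged. Film from five seconds before insertion until 30 seconds afterward. Compare single and combined deletions with wild type and a motile, nonchemotactic control, and assign receptors by which deletions abolish escape.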